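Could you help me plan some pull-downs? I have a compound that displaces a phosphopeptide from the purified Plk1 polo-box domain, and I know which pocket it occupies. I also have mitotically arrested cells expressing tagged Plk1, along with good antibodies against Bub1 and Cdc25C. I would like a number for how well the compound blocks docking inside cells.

Order a PBIP1/CENP-U antibody that recognizes the phosphorylated protein. Bub1, and probably Cdc25C, need Cdk1 to create their docking sites. Up to half or more of their recovery can vanish without displacement, even with nocodazole and okadaic acid, likely because Plk1 helps keep Cdk1 active. PBIP1 gets its docking phosphate from Plk1 itself.

1. Make a resistant bait by mutating a residue your compound touches. Confirm in vitro that it holds phosphopeptide with compound present.
2. Precipitate wild-type and resistant baits after vehicle or compound treatment.
3. Divide the background-subtracted, slow-migrating PBIP1 signal by precipitated bait to get R. Then F = R(compound)/R(vehicle), and apparent inhibition is 1 − F.
4. Look for a falling F with wild type and an F near 1 with the mutant. Losses from a fully resistant bait are indirect or off-target.
5. If shifted PBIP1 fades in the input, reduce the dose or exposure.

Experience elsewhere is mixed, so probe the resistant pull-downs for Bub1 to see whether your cells have this problem.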